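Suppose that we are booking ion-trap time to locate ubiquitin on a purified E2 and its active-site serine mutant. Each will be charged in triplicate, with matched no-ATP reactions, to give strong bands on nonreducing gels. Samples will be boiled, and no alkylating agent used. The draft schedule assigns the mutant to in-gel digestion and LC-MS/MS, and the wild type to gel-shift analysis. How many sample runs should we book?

False diglycine from iodoacetamide is a familiar concern, but nothing here is alkylated.

More telling is that one sample is denied the direct measurement, apparently because its signal is thought too fragile. Strong signals frequently outlast destructive steps, since a residue suffices for detection. Even protease-digested brain sections can be usefully restained with antibodies, possibly because small binding sites persist.

Here the useful residue is cysteine peptide still bearing diglycine. Booking only six runs would leave the natural attachment site needlessly unobserved.

Book twelve, covering both proteins and their controls. Abundant thioester, like the serine ester, can remain identifiable after boiling and in-gel trypsin digestion. Run one replicate of each first to confirm survival, searching for +114.0429 Da on cysteine as well as serine, threonine and lysine. Because heat and overnight incubation at pH 8 can still cause losses, denature any low-yield replicate in SDS at room temperature, and reserve time to try a three-hour digest with Arg-C Ultra and Lys-C at pH 5 should a site be missing.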